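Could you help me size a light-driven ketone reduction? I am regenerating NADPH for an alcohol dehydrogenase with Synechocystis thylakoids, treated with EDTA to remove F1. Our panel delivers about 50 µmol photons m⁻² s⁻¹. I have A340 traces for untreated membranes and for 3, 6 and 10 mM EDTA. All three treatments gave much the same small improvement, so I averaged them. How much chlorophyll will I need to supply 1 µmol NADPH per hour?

That average will probably make you prepare too much membrane. EDTA takes off phycobilisomes as well as F1, so under your panel, poorer light capture offsets much of the uncoupling. Expect roughly a third more activity from stripping alone, but about double with the antennae replaced.

1. Strip with 10 mM EDTA for an hour at 4 °C, sonicate on ice, and wash twice into buffer containing 10 mM MgCl₂.

2. Add purified phycobilisomes to both stripped and untreated membranes. Each milliliter should contain 5 µg chlorophyll, about 18 µg phycocyanin and 9 µg allophycocyanin.

3. Leave for 20 minutes in darkness at room temperature, pellet, resuspend and assay. Raise the antenna dose until activity stops increasing.

4. Check that the stripped sample approaches the reconstituted control given 2 mM ADP and 5 µM FCCP.

Your chlorophyll requirement in milligrams is 16.7 divided by the new rate in nmol/min/mg. Prepare production membranes the same way, and verify their output in your vessel, since shading and activity loss can raise the requirement.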